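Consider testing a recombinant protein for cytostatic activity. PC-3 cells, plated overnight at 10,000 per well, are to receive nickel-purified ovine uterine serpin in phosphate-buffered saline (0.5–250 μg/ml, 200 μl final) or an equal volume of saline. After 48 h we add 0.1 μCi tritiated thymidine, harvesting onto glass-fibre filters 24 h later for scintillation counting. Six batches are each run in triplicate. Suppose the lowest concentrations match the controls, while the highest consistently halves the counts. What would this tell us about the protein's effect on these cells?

Halved counts at the highest concentration, reproduced across six batches, indicate that the serpin reduces DNA synthesis in the cultures, as expected if it inhibits proliferation.

Thymidine must enter a cell before it can label DNA, so blocked uptake could in principle give the same result. For that to happen, the protein would have to inhibit nucleoside transporters severely. These carriers normally equilibrate thymidine across the membrane within minutes or less, and incorporation over a 24-hour labelling period depends mainly on phosphorylation and on how many cells pass through S phase. Modestly slower entry would therefore change little. Nor does a large secreted serpin, at roughly 5 μM, have any evident reason to block those carriers or sequester thymidine.

The straightforward reading holds. The protein inhibits PC-3 proliferation at high concentration, with 250 μg/ml cutting DNA synthesis per well by about half between 48 and 72 hours, while the lowest doses have no detectable effect. This is consistent with cytostatic activity, although the counts alone do not separate arrest from cell loss.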